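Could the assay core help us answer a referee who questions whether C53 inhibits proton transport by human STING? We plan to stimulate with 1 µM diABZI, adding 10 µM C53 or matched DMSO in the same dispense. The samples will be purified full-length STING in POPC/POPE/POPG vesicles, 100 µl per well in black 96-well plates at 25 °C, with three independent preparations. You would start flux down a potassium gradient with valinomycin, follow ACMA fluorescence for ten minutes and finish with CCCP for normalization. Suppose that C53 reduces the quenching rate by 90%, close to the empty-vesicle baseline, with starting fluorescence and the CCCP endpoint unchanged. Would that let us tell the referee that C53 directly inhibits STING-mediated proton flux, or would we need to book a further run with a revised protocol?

The question is whether C53 could slow quenching that much without acting on STING. At 10 µM, a hydrophobic compound might absorb light, fluoresce or interact with ACMA, but that should shift the starting signal or the fully quenched endpoint, and you are supposing that neither moves.

Could it make the vesicles leaky? In this assay, valinomycin lets potassium out and the resulting voltage draws protons in, so an added proton leak would speed quenching. A general leak that ran down the potassium gradient could mimic inhibition, but then CCCP would have no driving force and could not give the same endpoint. Vesicle destruction or substantial buffering of the interior fails the same test. Interference with valinomycin is also a poor explanation, because the response to CCCP depends on that same potassium movement. Your final addition therefore shows that the treated vesicles can still accumulate and report protons once STING is bypassed.

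Could C53 act through something else? With purified protein in defined lipids, there is no trafficking or downstream signalling to inhibit. The empty vesicles show that the flux depends on the protein preparation, matched DMSO covers the solvent, and three preparations guard against a reconstitution accident. A contaminating channel that is also almost fully inhibited by a STING ligand is far-fetched.

Adding both compounds together might let some flux escape before C53 binds, but that would understate inhibition. It does leave open whether C53 plugs the pore or prevents STING from opening, but either is direct inhibition, and the referee's question does not require you to distinguish them.

So yes, I would be confident in that result, and you would not need a further run. Tell the referee that C53 directly inhibits proton flux mediated by purified, reconstituted human STING, reducing the ACMA quenching rate by about 90% at 10 µM in the presence of diABZI.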